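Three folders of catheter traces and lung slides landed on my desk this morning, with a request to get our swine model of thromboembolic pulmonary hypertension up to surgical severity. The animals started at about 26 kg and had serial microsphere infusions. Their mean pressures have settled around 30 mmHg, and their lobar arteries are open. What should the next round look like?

This picture develops when small particles sweep through to the periphery, leaving the big branches untouched. More spheres would follow them. Instead I'll use only size 0 silk, cut to 15 cm, which lodges centrally and stays. Each weekly session takes 15–30 strands, sent singly in saline: left lung first, right below the cranial lobe takeoff next, left last. Pulmonary pressure will set the dose, and I'll stop early if output or systemic pressure sags. A month later I expect a mean near 50 mmHg, though the thin evidence calls for a pilot.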